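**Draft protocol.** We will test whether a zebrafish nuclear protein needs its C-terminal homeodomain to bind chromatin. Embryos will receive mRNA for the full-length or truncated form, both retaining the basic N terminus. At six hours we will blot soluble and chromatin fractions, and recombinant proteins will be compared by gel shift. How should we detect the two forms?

**Comments.** Detection may mean adding something to a molecule that is also losing a part. Extra bulk or charge can disrupt native contacts, especially when few remain. Small additions aren't automatically safe: a short epitope can abolish the current from a light-driven ion pump, making it appear inactive.

Here, a tag beside the basic terminus might hinder the truncation's remaining grip on DNA and send it into the soluble fraction. This is only a suspicion for your protein, but the same tag can spare an intact protein and impair its truncation, making the deleted domain look required.

1. Detect untagged proteins with an antibody against their shared region, if available.
2. Otherwise, test both forms tagged at each end in turn, even if expression and localisation match.
3. For gel shifts, remove purification tags and use 20, 40 and 60 bp duplexes at about 1 nM. Either tagging or length can reverse the result.
4. Call the homeodomain required only if binding is lost throughout.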